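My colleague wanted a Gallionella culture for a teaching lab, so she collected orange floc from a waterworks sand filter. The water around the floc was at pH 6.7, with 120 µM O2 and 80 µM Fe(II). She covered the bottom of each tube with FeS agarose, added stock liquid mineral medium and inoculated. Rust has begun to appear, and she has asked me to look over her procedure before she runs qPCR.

Iron oxidizers in liquid sink with their oxides, so they experience the chemistry wherever they land. Here they land on FeS, with almost no oxygen, and rust alone does not demonstrate growth.

She should rebuild each tube with a plain agarose base and a slanted FeS plug on one side, leaving a bare shelf to catch cells. The liquid should match the filter water's major ions, initially under air. Using sterile tubes, she should vary plug size or liquid depth until the shelf approaches the filter's O2 and Fe(II).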